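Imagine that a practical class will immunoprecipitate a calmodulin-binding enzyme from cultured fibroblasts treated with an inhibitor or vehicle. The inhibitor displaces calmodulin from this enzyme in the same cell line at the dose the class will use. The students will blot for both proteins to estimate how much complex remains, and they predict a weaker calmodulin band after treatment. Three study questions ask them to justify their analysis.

Compare inhibitor with vehicle after dividing each calmodulin signal by the signal of the precipitated enzyme.

Question 1. How does that give the fraction of complex remaining?

The division corrects for unequal enzyme recovery. The treated ratio divided by the vehicle ratio is then the fraction remaining. Both samples should be handled together in calcium-containing buffer, with an IgG control to show background.

Question 2. When would predicting a weaker band be a mistake?

It fails when a drug spares resting binding but prevents a loss caused by stimulation. CGS9343B does this in fibroblasts overexpressing KSR1, where EGF otherwise removes nearly all calmodulin from the scaffold. Treated cells then yield more complex than stimulated controls, and each treatment needs its own resting sample.

Question 3. Should the class change its prediction?

It should not. This inhibitor is already known to displace calmodulin from this target, in these cells and at this dose. The students should run the planned comparison and interpret a lower normalized signal as displacement.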